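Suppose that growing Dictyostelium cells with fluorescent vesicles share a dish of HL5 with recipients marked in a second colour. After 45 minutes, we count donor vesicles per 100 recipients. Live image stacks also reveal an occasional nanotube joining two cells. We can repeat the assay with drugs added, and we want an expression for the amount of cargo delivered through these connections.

Write measured transfer as T = B + kn, where B is delivery by other routes, n is tubes per 100 cells, and k is delivery per unit of tube abundance.

Vehicle gives T₀ = B + kn₀. If a drug changes only tube abundance, it gives T₁ = B + kn₁. Therefore:

T₀ − T₁ = k(n₀ − n₁).

This equals the desired kn₀ only when n₁ is zero.

Latrunculin seems a natural way to achieve that. In Dictyostelium, however, 10 µM latrunculin B makes n₁ roughly 25n₀, possibly because microtubules sustain the tubes. With k unchanged, the difference becomes about −24kn₀, which has the wrong sign. Nor does 5 µM latrunculin A bring n₁ to zero.

Cytochalasin D at 50 µM should, even alongside latrunculin B. Support for this is narrow, so count live tubes in DMSO-matched vehicle, cytochalasin, latrunculin B and combined treatments after 20–60 minutes. Require abundant tubes under latrunculin alone and essentially none wherever cytochalasin is present. Zero among N independent cells puts n₁ below about 300/N with 95% confidence.

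Then compute T(vehicle) − T(cytochalasin D). Because impaired engulfment can also change B, this estimates cytochalasin-sensitive transfer.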